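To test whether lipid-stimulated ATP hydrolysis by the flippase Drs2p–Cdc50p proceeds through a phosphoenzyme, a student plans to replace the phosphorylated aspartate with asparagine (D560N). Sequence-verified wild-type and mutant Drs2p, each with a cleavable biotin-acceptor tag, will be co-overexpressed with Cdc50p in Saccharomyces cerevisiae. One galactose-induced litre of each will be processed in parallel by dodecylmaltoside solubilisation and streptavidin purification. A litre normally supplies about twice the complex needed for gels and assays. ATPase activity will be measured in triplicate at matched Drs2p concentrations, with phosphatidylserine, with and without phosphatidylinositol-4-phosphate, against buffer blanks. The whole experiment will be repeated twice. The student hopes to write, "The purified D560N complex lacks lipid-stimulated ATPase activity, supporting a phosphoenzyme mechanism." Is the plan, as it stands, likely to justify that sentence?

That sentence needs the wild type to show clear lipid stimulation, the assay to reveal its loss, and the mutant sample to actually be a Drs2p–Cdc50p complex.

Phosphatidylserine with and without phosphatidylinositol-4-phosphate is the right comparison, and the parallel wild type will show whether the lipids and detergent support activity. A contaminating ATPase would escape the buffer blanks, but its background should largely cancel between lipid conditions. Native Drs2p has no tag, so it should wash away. All of this presumes that one litre gives enough mutant to assay, which holds only if D560N delivers at least half the normal amount of complex. Stalling a pump could change its stability or its assembly with Cdc50p, though an inactive pump can also express perfectly well. First principles won't choose between those outcomes. What has been found experimentally for this one is that both subunits tend to be scarce in the yeast before purification even starts. That rests on sparse observations and the explanation remains open, but I'd expect the loss to exceed our margin.

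Gentler washing couldn't recover protein that was never in the membranes, and finding out at the eluate would waste the whole preparation. With only a trace of complex in the tube, a flat response to lipid would say little about the aspartate.

So the plan probably won't deliver that sentence at this scale. I'd begin with small side-by-side cultures and immunoblot equal amounts of membrane protein for Drs2p and Cdc50p, using serial dilutions of wild type to size the gap. I'd then increase the D560N volume accordingly, and start the ATPase comparison only once the eluate holds enough of both subunits to match the wild type.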